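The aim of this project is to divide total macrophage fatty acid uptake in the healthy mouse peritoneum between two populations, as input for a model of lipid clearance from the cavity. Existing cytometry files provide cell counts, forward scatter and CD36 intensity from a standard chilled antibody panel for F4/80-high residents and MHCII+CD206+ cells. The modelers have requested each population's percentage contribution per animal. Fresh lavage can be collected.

Contributions will be weighted by measured uptake. Weighting by size or chilled CD36 would shortchange MHCII+CD206+ cells, which are smaller and dimmer than residents but take up more per cell. MHCII-high cells also raise surface CD36 within 20 minutes of warming.

We will therefore expose fresh cells to 5 µM BODIPY C16 for 20 minutes at 37 °C. Within each animal, a population's share will equal its count times its background-subtracted mean fluorescence, divided by the sum of both products. Intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts, which should favor MHCII+ cells, will serve as cross-checks.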